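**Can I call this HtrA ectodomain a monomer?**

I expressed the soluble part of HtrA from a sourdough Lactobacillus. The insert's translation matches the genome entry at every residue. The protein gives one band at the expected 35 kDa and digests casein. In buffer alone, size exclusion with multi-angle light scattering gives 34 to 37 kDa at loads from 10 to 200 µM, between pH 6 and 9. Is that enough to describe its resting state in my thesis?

**Best answer**

Yes. Divide the measured mass by the sequence mass in the normal way. Your values give about 1.0 throughout, which means a monomer.

An HtrA subunit count needs a second look when it comes from protein whose catalytic serine was changed to alanine. That change can promote assemblies the natural enzyme does not form at rest, and only a wild-type measurement settles the matter. Your sequence matches the genome, however, and the protein is intact and active. You have already measured the right molecule, so there is no further construct to make and no reason to refold.

Light scattering does not rely on the protein being compact, and the steady mass argues against concentration-dependent association or acid dissociation over your range. Nor should the familiar trimers of other HtrAs worry you, since Gram-positive ectodomains can be monomeric.

Show the traces with the gel and casein assay, give the buffers and loads, and write that the substrate-free ectodomain is monomeric under those conditions. Leave open what it does on the membrane or with substrate bound.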